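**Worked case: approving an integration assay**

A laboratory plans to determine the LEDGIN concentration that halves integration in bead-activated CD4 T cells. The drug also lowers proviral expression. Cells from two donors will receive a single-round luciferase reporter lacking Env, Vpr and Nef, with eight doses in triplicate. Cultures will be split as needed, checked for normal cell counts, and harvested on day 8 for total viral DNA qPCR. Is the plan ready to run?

The material to be assayed is whatever remains after a period of growth. Growth filters a population in favour of members that avoid a harmful condition, and a routine quality check may miss the filtering. For example, isolating mycobacteria without their normally essential ESX-5 secretion system selects cells with leaky envelopes, and these can pass the usual lipid test.

Here the filter probably acts on viral expression. T cells expressing even this stripped-down reporter appear to be outgrown, while silent proviruses persist. Normal cell counts give no assurance, because uninfected cells fill the gap. The vehicle baseline sinks, so the drug will seem less potent, and its curve may flatten or run backwards.

The plan needs an earlier harvest. Collect cells around day 3 and use nested Alu-LTR qPCR, since total DNA at that stage includes unintegrated forms. Normalize to a single-copy gene and fit the concentration from these values. Repeat the assay on the same cultures around day 7, and calculate retention as day 7 copies per cell divided by day 3 copies per cell. Retention at each dose divided by vehicle retention gives the factor by which waiting inflates apparent residual integration.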